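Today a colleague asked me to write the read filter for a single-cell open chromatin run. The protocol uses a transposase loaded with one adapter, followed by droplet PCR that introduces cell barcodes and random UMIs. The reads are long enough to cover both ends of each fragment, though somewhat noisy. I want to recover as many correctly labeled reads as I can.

I should expect the same UMI twice on most dual-barcode reads. Chance would almost never produce that, but these strands have complementary adapters and probably fold back to copy their own tags. Treating them as artifacts could cost me half the data. I will reverse-complement one tag, accept matches at an edit distance that UMIs shuffled within cells rarely reach, and let matched copies correct each other. Unmatched and single-barcode reads stay as well. About four in five pairs may match, but that estimate reflects one platform, so I will check ours.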